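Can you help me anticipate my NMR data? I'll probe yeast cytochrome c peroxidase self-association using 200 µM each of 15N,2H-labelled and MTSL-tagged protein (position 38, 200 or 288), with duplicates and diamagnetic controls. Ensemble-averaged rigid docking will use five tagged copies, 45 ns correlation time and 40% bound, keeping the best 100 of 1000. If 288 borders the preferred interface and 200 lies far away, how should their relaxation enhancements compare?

I start from the labelling scheme: only the 15N protein is observed and only its partner carries MTSL, so the enhancements are intermolecular. They scale with the bound population and the average inverse sixth power of distance. A label 15 Å from an amide is therefore 64 times as effective as one at 30 Å.

Could MTSL at 288 disrupt the contact it is meant to report? It would have to weaken association drastically to erase that distance advantage, which seems unlikely for a flexible label at the rim of an interface.

I also wonder whether five copies can represent a dynamic complex. Too few could miss minor orientations, which comparing fits across ensemble sizes would reveal. But that choice, like the assumed 45 ns and 40% bound, affects the model and cannot change the measured ranking. Even a twofold error in either scaling value shifts inferred distances by only about 12%.

I expect 288 to give clearly larger and more numerous enhancements, with reduced paramagnetic-to-diamagnetic intensity ratios clustered on the partner's contact surface. Position 200 should give ratios mostly near one, perhaps with a few weak effects from transient encounters.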